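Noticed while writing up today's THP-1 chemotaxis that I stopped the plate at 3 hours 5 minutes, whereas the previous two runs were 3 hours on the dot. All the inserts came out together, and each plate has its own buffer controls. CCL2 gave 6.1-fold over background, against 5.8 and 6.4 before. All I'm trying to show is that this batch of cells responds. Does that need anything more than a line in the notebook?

No, a line in the notebook is enough. Five minutes is under 3% of the incubation, and because all the inserts came out together, the buffer controls had the same extra time as the CCL2 wells. Your 6.1-fold sits between the earlier 5.8 and 6.4, so you have three consistent runs showing that the cells respond.

Write "Stopped at 3 h 5 min rather than 3 h, all inserts together; CCL2 6.1-fold over same-plate buffer control," keep the run with the other two, and go ahead with the batch.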